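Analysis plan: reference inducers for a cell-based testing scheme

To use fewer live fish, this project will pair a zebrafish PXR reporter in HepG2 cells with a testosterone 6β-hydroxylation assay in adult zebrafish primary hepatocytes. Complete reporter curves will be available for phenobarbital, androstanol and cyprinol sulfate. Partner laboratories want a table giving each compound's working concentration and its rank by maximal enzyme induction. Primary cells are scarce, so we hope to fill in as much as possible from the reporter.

Reporter curves will set the concentration ranges, for which they are a good guide with all three compounds. Ranks will come entirely from hepatocytes. Copying the reporter's order would put phenobarbital below androstanol, although its maximal 6β-hydroxylation is approximately twice as great.

The primary cells will accordingly be spent on one full series per compound. Phenobarbital will span its half-maximal concentration of about 0.9 mM and continue to about 3 mM. No shared 100 μM cap will apply, as that would omit most of its effect. Androstanol will be centered near 20 μM and continue to about 200 μM. Cyprinol sulfate will be centered on its reporter midpoint.

Cultures will contain 500,000 cells per well in 24-well plates on Matrigel (1:47) and will be exposed for 48 hours at 26°C. Each plate will carry vehicle and viability controls, and activity will be expressed relative to vehicle.

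The table sent to partners will name testosterone as the substrate and list the compounds in descending order of hepatocyte maximum, each beside the concentration that produces it.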